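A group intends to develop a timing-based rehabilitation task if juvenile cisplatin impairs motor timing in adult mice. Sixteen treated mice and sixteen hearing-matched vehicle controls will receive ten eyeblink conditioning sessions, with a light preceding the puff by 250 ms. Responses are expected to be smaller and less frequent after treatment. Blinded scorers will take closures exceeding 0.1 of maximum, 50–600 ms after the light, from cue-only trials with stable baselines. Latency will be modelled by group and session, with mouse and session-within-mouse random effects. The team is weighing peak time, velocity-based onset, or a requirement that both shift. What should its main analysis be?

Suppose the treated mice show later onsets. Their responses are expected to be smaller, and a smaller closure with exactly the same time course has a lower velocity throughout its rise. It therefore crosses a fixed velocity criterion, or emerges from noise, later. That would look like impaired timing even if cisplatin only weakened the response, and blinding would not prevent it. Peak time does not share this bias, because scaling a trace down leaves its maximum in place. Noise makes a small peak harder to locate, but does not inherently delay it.

That assumes, however, that every scored closure is a learned response. Is it? A small spontaneous movement can exceed 0.1 after a perfectly stable baseline. Such movements could fall anywhere from 50 to 600 ms, averaging about 325 ms, whereas learned peaks should cluster near 250 ms and onsets earlier still. If treated mice produce fewer learned responses, the same background activity makes up more of their data and pulls both averages later. Weak learning could therefore pass for mistiming under any of the three options. How much it does so depends on a background rate that we have not been given.

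Small stray movements should contribute least among large closures, so response size offers a way to make the comparison fairer.

The main analysis should model peak time by group, session and trial amplitude, retaining the planned random effects. An amplitude-against-latency plot should confirm that the groups share a range of sizes, and a refit with a higher cutoff, set blind above any small scattered events, should test the result. The task is worth developing if a meaningful shift survives.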